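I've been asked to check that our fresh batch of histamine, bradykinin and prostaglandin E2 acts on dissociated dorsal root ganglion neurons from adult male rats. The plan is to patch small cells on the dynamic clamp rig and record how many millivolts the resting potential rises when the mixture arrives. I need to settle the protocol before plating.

Would bigger cells be better? They would if I were measuring the minimum virtual sodium conductance for repetitive spiking. These mediators cut that by half to two-thirds in neurons above 30 µm, but by a third at most in small ones. My readout, though, is resting depolarisation, and both size classes show it. I have no reason to switch. I'll record a stable baseline without holding current, apply the mixture, subtract baseline from the new voltage, and compare with solvent alone. I'm going ahead with small cells.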